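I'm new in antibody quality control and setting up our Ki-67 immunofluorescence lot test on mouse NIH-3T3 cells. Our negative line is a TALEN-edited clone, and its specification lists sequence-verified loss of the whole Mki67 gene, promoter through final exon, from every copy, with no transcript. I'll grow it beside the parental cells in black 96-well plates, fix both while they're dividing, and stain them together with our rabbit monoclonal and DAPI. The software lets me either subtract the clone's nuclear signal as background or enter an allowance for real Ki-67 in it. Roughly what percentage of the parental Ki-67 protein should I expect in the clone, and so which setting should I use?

Let's start at the gene and see whether any route leads to protein. With a small TALEN-induced frameshift, we might worry about exon skipping or a downstream start producing a shortened Ki-67 that the antibody still recognizes. Here the deletion runs from promoter through final exon, so there is no coding sequence left to rescue. NIH-3T3 cells can carry extra chromosomes, but the specification covers every copy, and the absence of transcript agrees with it.

Could protein remain from before the edit? Ki-67 turns over within hours, and growing a clone from one cell dilutes the original contents enormously, so none would be detectable. Once we plate the lines in separate wells, the clone has no meaningful way to acquire it from the parent. Nor does division imply that some must remain, since these cells can proliferate without Ki-67.

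At fixation, we are catching both lines while they cycle, so the parental cells should give a strong signal and the comparison is fair. Ki-67 is then crosslinked or precipitated in place and will not travel between wells during washes. Its absence can change how mitotic chromosomes look, but DAPI will still let us outline the nuclei.

Finally, we add antibody and image. Whatever appears in the clone's nuclei comes from autofluorescence, camera offset, or nonspecific binding by the primary or secondary. Staining the lines together makes that a good estimate of the same contributions in the parental cells. Entering an allowance would relabel some of this background as real protein and could flatter a poor lot.

We should expect 0% of the parental Ki-67 protein in the clone and use the setting that subtracts its nuclear signal as background. With the entire gene gone from every copy and no transcript, we can be very confident of that, and the test can go ahead as planned.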